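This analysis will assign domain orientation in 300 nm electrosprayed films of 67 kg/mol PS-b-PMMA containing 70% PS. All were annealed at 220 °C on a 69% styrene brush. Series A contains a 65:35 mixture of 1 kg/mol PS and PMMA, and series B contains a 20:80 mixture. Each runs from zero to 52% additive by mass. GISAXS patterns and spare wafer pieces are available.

We will first base predictions on which homopolymer each orientation keeps from the substrate, where short chains probably accumulate. Horizontal cylinders compensate for excluding PMMA by coating the PS-rich brush with PS. Horizontal lamellae would exclude much more PMMA homopolymer. At high loading we therefore expect horizontal cylinders and mostly vertical lamellae, reversing the neat copolymer expectation.

Total PS is (1 − h)f + hs, where h is additive fraction, and f and s are the copolymer and additive PS fractions. At h = 0.52, A gives 0.67, suggesting cylinders, and B gives 0.44, suggesting lamellae. B may be nearing disorder, and films below h ≈ 0.2 should order poorly.

We will track the primary peak q* upward from low loading. A dominant in-plane peak near (√3/2)q* will indicate horizontal cylinders, which can mimic 15% swelling. Integer multiples without a ring will indicate vertical lamellae, while rings will indicate random material.

Because the mechanism is inferred and mixed lamellar orientations are possible, any claim of full-depth alignment will require cross-sectional microscopy.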